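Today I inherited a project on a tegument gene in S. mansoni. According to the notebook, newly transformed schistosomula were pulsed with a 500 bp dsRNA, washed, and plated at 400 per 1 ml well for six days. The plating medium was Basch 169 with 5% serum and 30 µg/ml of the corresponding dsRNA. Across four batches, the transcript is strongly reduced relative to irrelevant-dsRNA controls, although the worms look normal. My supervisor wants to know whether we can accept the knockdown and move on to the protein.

A wash after a pulse deserves a second look. It causes trouble when it ends the exposure, since fresh schistosomula respond mainly to long dsRNA that stays around them, probably by eating it. Had they gone into plain medium, I would expect a tegument transcript to fall by about half and a gut transcript by 0–15%. With a soak, both should fall by 75% or more.

The plating recipe settles it. These worms went straight back into 30 µg/ml and stayed there for six days, so they had the full exposure. I can read the qPCR at face value and do the usual follow-up.

First, I will map the primers. They should sit outside the dsRNA region, because template DNA can survive DNase and make the knockdown look smaller than it is.

Second, I will calculate treated minus control ΔCt for each batch. The mean difference d gives fractional knockdown as 1 − 2^(−d), and I will convert the ends of its t interval in the same way.

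Third, I will look over the survival records and measure a few untargeted transcripts, to make sure that the reduction is specific.

Fourth, I will grow worms for protein under the existing protocol and compare equally loaded treated and control extracts by immunoblot. Keeping delivery the same lets me relate those blots to the RNA data we already have. Normal appearance is no reason to doubt the result, since effective silencing often changes nothing visible.

Finally, I will write the plating dose into the methods so that nobody copies the wash and omits it. Evidence on the relative contributions of pulse and soak is limited and differs between labs. If we ever want to drop the pulse, I can check with a soak-only group and its own control.

I will tell my supervisor that, subject to those routine checks, we can start the protein work.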